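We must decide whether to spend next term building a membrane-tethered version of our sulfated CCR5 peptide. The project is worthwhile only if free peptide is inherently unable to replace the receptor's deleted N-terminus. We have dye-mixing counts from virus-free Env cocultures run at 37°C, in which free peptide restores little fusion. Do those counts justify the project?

Start from what produces a count. Peptide binds, truncated CCR5 engages slowly, and fusion follows if Env remains active. Low counts may therefore reflect Env expiring during assembly. Since engagement apparently requires bound peptide, only waiting time with peptide helps, and 18°C is too cold for it.

It follows that you should add 200 μM peptide at mixing, hold for two hours at the warmest nonfusing temperature, about 27°C, and then give two hours at 37°C. This mechanism is inferred, so compare schedules directly. If rescue approaches intact CCR5 levels, the project's premise fails.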